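A researcher testing an antibiotic on infected catheter pieces under a mouse's skin would naturally assume that surviving bacteria tolerate the drug. Yet nothing flows through these tubes, and tissue and immune cells clog them, probably sheltering the bacteria. A drug that fails against whole pieces can work on pieces split lengthwise.

The general point is that survival demonstrates resistance only when there has been exposure. Enclosure can make a vulnerable target look tough.

**Worked case**

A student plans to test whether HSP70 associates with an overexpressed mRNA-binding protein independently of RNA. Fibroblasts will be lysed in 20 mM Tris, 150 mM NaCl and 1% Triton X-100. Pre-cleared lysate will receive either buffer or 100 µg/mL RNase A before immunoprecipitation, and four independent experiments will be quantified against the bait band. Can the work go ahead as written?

The student will also be interpreting survival, this time of a link within an intact particle. The nuclease is the drug, the RNA stands for the bacteria, and closely packed proteins probably supply the obstruction. An untouched RNA bridge would keep HSP70 attached in all four experiments, giving a reproducible but mistaken claim of RNA independence.

The plan therefore needs an addition. Certain mRNA-protein particles tolerate 100 µg/mL RNase A at 150 mM NaCl and lose partners only when digested in higher salt, though no universal threshold is known. The student should digest at 150, 450 and 600 mM NaCl, keeping incubation and washing identical.

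Salt differs from a blade in that it can itself break the protein contacts under study. Each concentration consequently needs its own buffer-only control. HSP70 should be assessed at the highest concentration where that control still holds it. Release by RNase there indicates an RNA bridge, whatever the 150 mM lanes show.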